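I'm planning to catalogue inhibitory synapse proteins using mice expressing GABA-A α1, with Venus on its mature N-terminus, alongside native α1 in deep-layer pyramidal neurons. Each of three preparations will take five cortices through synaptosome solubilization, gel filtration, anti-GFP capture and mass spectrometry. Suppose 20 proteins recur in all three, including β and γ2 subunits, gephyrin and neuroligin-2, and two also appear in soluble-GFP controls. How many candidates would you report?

Anti-GFP capture brings down tagged α1 with whatever stays attached through solubilization, while gel filtration lets you select the large complexes. The soluble-GFP mice then reveal what sticks to the tag, antibody or beads.

Venus is bulky, so I'd ask whether the tagged subunit makes normal receptors. If it failed to assemble, it would mostly be held in the endoplasmic reticulum, and I'd expect chaperones with little synaptic material. You recover β and γ2, which indicates assembly, along with gephyrin and neuroligin-2, which indicates that the receptors reach inhibitory postsynaptic sites. That makes sense, because the mature N-terminus is extracellular, generally tolerates tags, and is far from the cytoplasmic loop that contacts scaffolds. Native α1 is still present too. I see no reason to think these are abnormal synapses.

So I'd remove the two proteins found in the controls and report 18 candidates associated with α1-containing receptors in those neurons. Mark the receptor subunits, gephyrin and neuroligin-2 as known components within that list, and any unfamiliar ones as new candidates.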